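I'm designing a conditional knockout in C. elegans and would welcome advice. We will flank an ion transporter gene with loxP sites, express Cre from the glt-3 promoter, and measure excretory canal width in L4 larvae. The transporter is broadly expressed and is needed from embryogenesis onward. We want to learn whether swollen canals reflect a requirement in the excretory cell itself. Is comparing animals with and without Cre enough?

That comparison tests whether Cre has an effect, but you also need to establish where it cuts. Existing glt-3 reporters are expressed in embryonic tissues besides the excretory cell. Even brief Cre expression there could delete your gene permanently in cells that show no promoter activity at L4.

Cross your actual Cre line to a ubiquitously expressed recombination reporter. Image whole embryos and then larvae through L4, noting every cell that switches color. If the broader expression is a product of high copy number, a single-copy driver could be tighter, but give it the same test.

Should other cells switch, replace the promoter with the 785 bp upstream of the T28H11.8 start codon. Its fluorescent reporter is seen only in the excretory cell, before and after hatching. Repeat the recombination check, since Cre can reveal faint activity. Swapping to pgp-12 is a poor bet, as its reporters also show extra embryonic expression.

Measure canals in the line that confines recombination to the excretory cell, with Cre-only and loxP-only animals as controls.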